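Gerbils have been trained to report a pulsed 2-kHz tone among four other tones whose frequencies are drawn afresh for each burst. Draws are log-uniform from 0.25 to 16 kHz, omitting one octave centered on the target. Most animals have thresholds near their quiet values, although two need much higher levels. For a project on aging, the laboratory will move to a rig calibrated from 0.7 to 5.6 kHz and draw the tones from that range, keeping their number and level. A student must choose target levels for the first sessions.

Question 1. What shift does tone density predict, and is that a safe guide?

Excluding the protected octave, the width falls from five octaves to two, giving 10 log10(5/2), or 4 dB. This may be far too small. Density describes nearby energy, but detection also depends on hearing the target as separate. That advantage can largely disappear when all the random tones fall within a three-octave range around it.

Question 2. How should the student choose the levels?

She should measure thresholds with four tones within a third of an octave of 2 kHz, at the usual level and timing, and use these as first estimates for the new rig. Until then, starting levels and limits should allow for a rise of about 20 dB. That figure rests on limited human evidence, so she should check it by interleaving both ranges on the old rig.

Question 3. Should every gerbil shift equally?

Probably not. Animals near quiet have the most room to worsen, while the two heavily masked animals may barely change. Plotting each threshold relative to quiet will show whether the spread shrinks.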